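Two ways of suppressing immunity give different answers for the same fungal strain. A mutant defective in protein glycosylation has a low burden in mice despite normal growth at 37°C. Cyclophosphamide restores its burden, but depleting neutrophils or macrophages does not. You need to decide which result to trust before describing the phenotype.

Check for heat sensitivity. Mice near 38°C at night, and cyclophosphamide can cool them approximately 1°C, possibly letting a sensitive mutant grow. Compare strains at 36, 37, 38 and 39°C on agar and in liquid, looking for a declining mutant-to-parent growth-rate ratio. Take day and night core readings in every group, then warm drug-treated animals to control values. If rescue disappears, favour a thermal cause. Support for this mechanism remains limited, so also verify your depletions, because incomplete or separate depletions cannot rule out immunity.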